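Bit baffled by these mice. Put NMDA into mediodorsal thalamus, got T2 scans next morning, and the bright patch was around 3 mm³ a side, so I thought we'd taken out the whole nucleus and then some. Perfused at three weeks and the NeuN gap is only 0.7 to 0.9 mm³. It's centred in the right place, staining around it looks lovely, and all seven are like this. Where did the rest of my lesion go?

Most of it was probably oedema, and the rest has shrunk.

1. Next-day T2 shows swelling that extends into neurons that survive, so the bright patch can be several times the final lesion. The ratio varies between animals and setups, so check it against your own NeuN and don't rely on a fixed correction.
2. By three weeks, dead tissue has been cleared and the gap has collapsed, so NeuN can underestimate the original damage. Look for an enlarged third ventricle and displaced neighbouring nuclei.
3. Fixation and processing shrink everything further. Calculate volume using the cut thickness and section interval, not the mounted thickness.

To see what you really removed, compare surviving NeuN-positive mediodorsal volume with shams at matched levels, or with the atlas if you have none. Little remaining means the lesions worked. If there's a substantial spared rim, add an injection site along the anteroposterior axis next time, and treat early T2 as a check on placement and whether the infusion took.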